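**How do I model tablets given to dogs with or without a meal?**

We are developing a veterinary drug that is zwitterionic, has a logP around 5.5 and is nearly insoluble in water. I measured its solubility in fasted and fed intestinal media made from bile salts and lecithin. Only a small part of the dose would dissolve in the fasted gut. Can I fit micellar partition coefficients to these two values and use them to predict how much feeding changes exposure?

Micellar solubility depends on what the micelles contain, and yours lack the gut's fatty acids. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and shift fed solubility either way with pH, so your fit could exaggerate fasted exposure and underestimate feeding's effect.

Measure both media with and without oleic acid and cholesterol at canine levels, covering several fed pH values. Fit each fasted and fed pair separately, then simulate with both sets. The evidence comes from one compound and may not transfer to dogs, so check against fasted dog exposure.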